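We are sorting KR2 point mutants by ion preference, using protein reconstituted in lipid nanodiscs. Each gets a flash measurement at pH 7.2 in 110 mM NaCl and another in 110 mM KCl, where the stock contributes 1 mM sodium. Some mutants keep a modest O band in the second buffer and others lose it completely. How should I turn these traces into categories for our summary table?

The tempting first pass is to label mutants that keep O as tight sodium binders and the rest as proton pumps. Neither label follows. Even wild-type KR2 carries some potassium, and O can change size while transport stays the same.

Above all, add a third measurement with 1 mM sodium and N-methyl-D-glucamine replacing potassium, at unchanged pH and ionic strength. This cation is not pumped, so it gives each mutant its own baseline. Mark any mutant whose KCl signal exceeds that baseline as a potassium candidate, then titrate potassium with sodium fixed.

Before calling anything a pump, patch cells with those solutions inside. Fit the light-off current with two exponentials and take the amplitude-weighted lifetime, (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Adding a substrate below saturation should reduce it while boosting the steady current. For suspected proton pumps, vary internal pH between 6 and 9 at low sodium, with an established proton pump for comparison.

The literature is not unanimous, and mutants or nanodiscs may behave differently, so verify the pattern with your own wild type first.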